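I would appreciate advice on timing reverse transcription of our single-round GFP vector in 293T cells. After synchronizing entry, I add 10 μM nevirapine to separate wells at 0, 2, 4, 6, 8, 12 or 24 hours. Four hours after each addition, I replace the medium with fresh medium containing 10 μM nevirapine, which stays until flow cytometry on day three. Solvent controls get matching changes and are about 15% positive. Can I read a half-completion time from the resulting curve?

Subtracting a recovery lag from these times would make your vector look faster than it is. Such a lag matters when cells move from a high nevirapine dose into drug-free medium and the analysis assumes that synthesis restarts at once. Synthesis can stay suppressed for hours in that setting. Your replacement medium contains the full dose, so each block lasts until the readout and nothing depends on a restart.

Go ahead with the standard time-of-addition analysis.

1. Subtract the background of untransduced cells from each GFP-positive fraction.
2. Divide each result by its matched solvent control. At about 15% positive, the fraction is nearly proportional to the number of successful transductions.
3. Confirm that addition at zero hours gives a low signal and that the latest additions approach a plateau.
4. Plot the values against addition time, fit a rising curve and read the time halfway between baseline and plateau.

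Report this as the time by which half of the successful particles have passed the nevirapine-sensitive step, with uncertainty from independent repeats.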